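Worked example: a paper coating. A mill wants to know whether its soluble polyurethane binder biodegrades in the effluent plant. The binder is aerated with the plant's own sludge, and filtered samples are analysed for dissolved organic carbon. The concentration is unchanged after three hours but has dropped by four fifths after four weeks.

The binder can split into pieces that sorb differently from the parent, so the three-hour sample cannot exclude later sorption. Carbon loss may therefore greatly overstate biodegradation. Measure oxygen uptake and dissolved carbon together in sealed bottles with CO₂ traps for 28 days, using 100–500 mg/L sludge solids at 2.5–4 mg per mg test carbon. Divide blank-corrected uptake by the dose's theoretical oxygen demand, and judge by that figure. A value below 60% and far beneath carbon removal suggests disappearance without mineralization. Until then, report only removal.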